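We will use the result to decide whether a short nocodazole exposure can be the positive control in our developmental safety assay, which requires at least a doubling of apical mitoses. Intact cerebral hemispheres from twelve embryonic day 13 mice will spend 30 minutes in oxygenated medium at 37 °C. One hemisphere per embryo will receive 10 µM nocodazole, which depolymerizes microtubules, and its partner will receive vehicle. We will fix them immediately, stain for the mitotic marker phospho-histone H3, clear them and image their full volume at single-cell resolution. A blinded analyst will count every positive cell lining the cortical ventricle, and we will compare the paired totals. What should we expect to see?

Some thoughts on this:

Nocodazole prevents spindle assembly, so cells already in mitosis should stay there and remain positive for phospho-histone H3. The count rises only as new cells join them. If an apical cell normally stays positive for roughly 30 to 60 minutes, blocking every exit for 30 minutes gives a 1.5-fold to twofold total. Doubling is therefore already at the optimistic end, requiring immediate arrest and an undiminished supply of cells.

But that supply also depends on microtubules. Cortical progenitors replicate their DNA away from the ventricle, and during G2 dynein carries their nuclei along microtubules to the apical surface. At 10 µM, nocodazole should dismantle those tracks as well as the spindles. Nuclei at or very near the surface can still enter mitosis there, while deeper ones stall and may enter mitosis where they stand, outside the counted layer. With both arrivals and departures curtailed, the apical population should change little.

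Could slow penetration spare the transport? A small, membrane-permeable molecule should cross this thin cortical wall within minutes, and any delay would also shorten the arrest, so that offers no route to doubling. Dissection and solvent might depress cycling, but the partner hemisphere shares both, and half an hour in warm, oxygenated medium is mild. Blinded counting through the full volume removes most sampling concerns, so I would believe a flat result.

I expect apical totals close to vehicle or modestly higher, possibly with extra positive nuclei deeper in the ventricular zone. I am fairly confident that the increase will fall short of twofold, though less sure of the exact ratio. Because the drug risks cutting off the very arrivals it needs to accumulate, I would not adopt this exposure as the positive control.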